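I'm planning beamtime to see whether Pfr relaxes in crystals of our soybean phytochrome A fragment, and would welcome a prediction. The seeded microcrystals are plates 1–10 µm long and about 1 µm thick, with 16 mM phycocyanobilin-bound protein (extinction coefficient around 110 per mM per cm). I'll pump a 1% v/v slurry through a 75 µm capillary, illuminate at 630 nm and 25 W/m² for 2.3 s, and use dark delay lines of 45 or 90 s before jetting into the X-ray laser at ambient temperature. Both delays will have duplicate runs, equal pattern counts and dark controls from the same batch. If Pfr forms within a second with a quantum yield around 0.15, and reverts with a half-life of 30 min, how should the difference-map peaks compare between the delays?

Enough Pfr must first form to give measurable peaks. The illumination supplies roughly 8 × 10¹⁵ photons per cm² per second to a cross-section of about 4 × 10⁻¹⁶ cm². With a quantum yield of 0.15, conversion proceeds at about 0.5 per second, giving roughly two-thirds conversion before allowing for attenuation and back-conversion.

The concentrated chromophore could shade crystal interiors, but absorbance through a 1 µm plate is only about 0.18, so two-thirds of the light passes through. The slurry averages about 0.13 across the capillary. Serious shading would require absorbances near one or above, which applies only to larger plates lit edge-on. Roughly half the protein should still convert, equally for both delays.

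The delay tubing also spreads transit times through laminar flow and crystal settling. However, residence would have to stretch to many minutes to matter, which is unlikely in a steadily flowing line.

A 30 min half-life leaves 98.3% of the Pfr after 45 s and 96.6% after 90 s. The maps should therefore show the same peaks at essentially equal heights, with the expected 1.7% decrease lost in noise. This would exclude rapid relaxation, while measuring the stated reversion would require delays of tens of minutes.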